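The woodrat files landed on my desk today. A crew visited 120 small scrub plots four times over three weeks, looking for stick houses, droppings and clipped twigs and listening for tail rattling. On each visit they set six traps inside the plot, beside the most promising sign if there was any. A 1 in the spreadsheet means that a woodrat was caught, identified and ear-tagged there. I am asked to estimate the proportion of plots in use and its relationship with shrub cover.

With houses, droppings, clippings and sounds in the protocol, my first question is whether an empty plot could ever earn a 1. Stick houses outlast their builders, old pellets can pass for new, and a rattle could come from beyond the boundary. If those counted as detections, lumping them would tend to overstate occupancy and could blur the shrub effect. I would then sort individual observations into ambiguous and unambiguous, and use the confirmed plots to estimate true and false detection rates for each kind of sign.

But a 1 here is an animal in the hand, caught inside the plot. The sign only told the crew where to put traps. An abandoned house produces an empty trap and a zero, so the usual model, which allows only for missed animals, is the right one.

My plan is as follows.

1. I will arrange the captures as 120 rows by four visits, leaving any skipped visit as missing.
2. Each plot gets one state for the three weeks, z ~ Bernoulli(ψ), with logit(ψ) = a + b × shrub cover. Woodrats can forage across plot edges, so I will describe ψ as use.
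3. Each visit gets y ~ Bernoulli(z·p), where p is the chance of a capture on a used plot. I will check whether p changes after a first capture, since animals can learn about traps.
4. I will fit the model, simulate capture histories from it, and compare their frequencies with the real ones.
5. If p is roughly constant, I will calculate 1 − (1 − p)^4 to show how likely four visits were to reveal a used plot.
6. I will report average ψ and the shrub coefficient b, both with intervals.

Nothing in these records calls for a false detection term, so I can start on the capture table now.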